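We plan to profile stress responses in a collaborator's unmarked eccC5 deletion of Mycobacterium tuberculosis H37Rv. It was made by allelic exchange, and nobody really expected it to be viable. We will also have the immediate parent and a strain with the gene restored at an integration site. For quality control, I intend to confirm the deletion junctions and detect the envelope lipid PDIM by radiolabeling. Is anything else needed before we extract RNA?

Add one round of drug plates. A clean junction and a PDIM signal do not clear the rest of the strain. Viable ESX-5 core mutants can produce PDIM while staying hypersensitive to ampicillin plus clavulanic acid after complementation, for reasons not yet established. This rests on sparse evidence from CDC1551 transposon mutants, so for your deletion it is a risk to test.

First show that the restored gene brings back PE_PGRS secretion. Then take all three strains at an OD600 of 1.0 and place 5 µl spots of undiluted, 1:10 and 1:100 culture on 7H10, both drug-free and containing the two drugs at 30 µg/ml each. Run triplicates, checking that the parent grows and a known leaky strain is inhibited.

If nothing but that control is inhibited, confirm that the gene is inactive and proceed. If the mutant is hypersensitive and the restored strain is tolerant, assign that to the deletion and proceed. If both are hypersensitive, treat the background as defective, sequence or remake the mutant, and attribute only the expression changes that complementation reverses.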